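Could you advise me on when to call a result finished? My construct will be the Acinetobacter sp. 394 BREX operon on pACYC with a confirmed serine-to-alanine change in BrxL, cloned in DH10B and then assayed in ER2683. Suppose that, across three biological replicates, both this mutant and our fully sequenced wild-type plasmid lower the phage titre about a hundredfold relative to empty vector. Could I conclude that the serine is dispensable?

Rejecting this result because the clone passed through DH10B would throw away a good answer. Complete BREX assemblies can come out of that strain inactivated, which matters when a mutant loses protection and the edit takes the blame. Your mutant would restrict phage as strongly as the verified wild type, and an inactivated operon cannot do that. There is no need to rebuild it in another host. Divide the empty-vector titre by each test titre, report the two protection values together, and conclude that the serine is not required under your assay conditions.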